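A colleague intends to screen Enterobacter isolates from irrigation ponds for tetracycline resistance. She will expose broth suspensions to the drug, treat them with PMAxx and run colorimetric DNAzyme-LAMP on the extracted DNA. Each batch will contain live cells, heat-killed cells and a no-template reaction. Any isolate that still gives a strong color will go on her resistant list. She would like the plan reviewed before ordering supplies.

The plan needs evidence that susceptible cells actually lose their signal after tetracycline. In E. coli, dye alone leaves them looking resistant, and adding Gram-negative enhancer corrects that. The enhancer cannot simply go into every test, because after ampicillin it makes resistant E. coli look susceptible and must be left out. Her live and heat-killed controls would miss both errors, since neither receives any drug.

These effects are known for particular E. coli strains, so for Enterobacter they are a reason to check the staining conditions first.

1. Obtain Enterobacter strains known by broth microdilution to be resistant and susceptible, and adjust them to about 10^7 CFU/mL.
2. Mix each with an equal volume of either drug solution or plain broth. The E. coli settings, 8 µg/mL final tetracycline for 30 minutes at 37°C, are a starting point.
3. Split all four suspensions between 25 µM PMAxx alone and 25 µM PMAxx with 1× enhancer, giving eight conditions.
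4. Keep them dark for 10 minutes, illuminate for 10 minutes on ice, extract the DNA and run LAMP with primers suited to Enterobacter.
5. Read absorbance at 655 nm and calculate (sample − blank)/(no-template control − blank). Count a signal as retained when it exceeds the no-template mean plus two standard deviations on that scale.
6. Choose the treatment that silences only the drug-exposed susceptible strain. The exposed resistant strain and both unexposed suspensions must stay positive. If neither treatment achieves this, screen by broth microdilution.

Once a treatment passes, she can read retained signal after exposure as presumptive resistance. Both drug-exposed reference strains belong in every batch beside her existing controls. A control failure makes the result indeterminate and calls for a repeat with microdilution confirmation.

She should add enhancer and the two strains to her order, and complete the eight-condition check before screening any pond isolates.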